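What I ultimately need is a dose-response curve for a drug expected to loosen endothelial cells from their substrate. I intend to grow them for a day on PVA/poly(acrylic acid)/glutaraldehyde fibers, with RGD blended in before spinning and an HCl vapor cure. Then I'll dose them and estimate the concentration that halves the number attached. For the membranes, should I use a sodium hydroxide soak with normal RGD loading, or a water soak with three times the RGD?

My estimate depends on untreated cells staying put. In water, RGD drains from these fibers over about a day, and cells clump or detach with no visible damage to the mesh. I could end up fitting a curve to a mixture of drug action and failing scaffold. Tripling the peptide is no substitute for retaining it. NaOH does retain it, and I can use that even though the mechanism is unknown.

I'll keep RGD at 100 µg/mL and stir it with 10% w/v PVA and 0.2% w/v poly(acrylic acid) for 12 hours at 85 °C. Once that is down to 25 °C, I'll add glutaraldehyde to 2% and spin. The mats get 40 seconds at 60 °C, then 2 minutes of HCl vapor.

The next step matters most. Their very first soak must be 1 M NaOH, for 12 hours at room temperature. Afterward I'll keep washing with medium until its pH remains normal.

Before spending any drug, I need a pilot with RGD and plain mats, each given 12 hours in either NaOH or water and brought to the same pH. A few hours after seeding, I'll shake them at 50 rpm for 10 minutes and measure what holds on. Still wells could make all four look alike.

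I'm looking for a gain unique to RGD with NaOH. If plain mats improve equally in NaOH, I should suspect the surface instead. If RGD helps just as much after water, that would have to last to the end of my assay before I trusted it, because the losses build with time.

Since my assay runs in medium, I'll also check labeled RGD retention there for its full duration. I expect less clumping, and I won't reject mats just because cells spread less than on fibronectin. I'm going with normal loading and NaOH, and I'll start dosing once the pilot confirms the baseline.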